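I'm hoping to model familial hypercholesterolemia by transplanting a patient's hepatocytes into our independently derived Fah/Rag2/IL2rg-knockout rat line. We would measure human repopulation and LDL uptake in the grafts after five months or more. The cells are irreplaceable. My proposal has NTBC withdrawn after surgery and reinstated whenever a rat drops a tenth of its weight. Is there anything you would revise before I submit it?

Yes, revise the NTBC section. With human grafts, that approach brings only about one rat in three to five months. The liver can fail quickly, and there are hints from moribund rats, so far purely descriptive, that weight is an unreliable gauge of injury.

Propose retrorsine pretreatment at 30 mg/kg intraperitoneally, two weeks before intraportal delivery of 2.5 million hepatocytes. From the week before delivery, rotate drinking water between seven days at 0.2 mg/L NTBC and four at 5 mg/L. A majority then survive five months, though it is unclear how much is owed to any single change.

That outcome belongs to one rat line and can't be assumed for yours, so make a cell-free pilot your first milestone. Cycle a small group for two months under humane rescue criteria, weighing daily and testing ALT and AST after every phase. Reduce injury phases to five days if early rescue proves necessary, and retain fixed dates if enzymes jump while weight stays level. Commit the patient's cells only when the schedule produces injury without early rescue.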